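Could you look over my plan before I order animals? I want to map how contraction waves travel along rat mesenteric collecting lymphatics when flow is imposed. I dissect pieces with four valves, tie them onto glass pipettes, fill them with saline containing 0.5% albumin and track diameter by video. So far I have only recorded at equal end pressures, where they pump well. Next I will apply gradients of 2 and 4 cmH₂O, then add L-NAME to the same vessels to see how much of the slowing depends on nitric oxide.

The four valves are what catch my eye. Healthy segments that long rarely slow in ordinary albumin saline at these gradients, so you would probably have no response to block.

Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. Extra length adds resistance, probably leaving too little shear to release much nitric oxide (NO). Here is what I would do.

1. For mapping, keep the length and add 1 mM L-arginine, the NO precursor, to the albumin saline in the tubing, pipettes and lumen. This is the change that matters most. Frequency and amplitude should then fall in most vessels.
2. Mount on resistance-matched pipettes with tips about 100 µm in outer diameter. Equilibrate for 45–60 minutes at 37°C and 3 cmH₂O, and record under albumin-free superfusate.
3. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Return to 3/3 and accept vessels that regain at least 75% of baseline amplitude within ten minutes.
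4. Move the blockade to separate, arginine-free vessels, because arginine competes with L-NAME and often overcomes it. Choose two-valve segments, which usually respond unaided, and test them before and after 20–30 minutes in 100 µM bath L-NAME. Do not escalate to 1 mM, which weakens pumping even without flow.
5. If a vessel ignores flow, apply 1–10 µM acetylcholine without L-NAME and look for slowing of about 30%. Then try flow in a short segment. If both work, suspect low shear rather than injury.

Describe the mapping results as arginine-enhanced responses. This advice rests on limited evidence, and the shear explanation is inferred, so run a pilot. Wider pipettes or larger gradients might let you omit the supplement.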